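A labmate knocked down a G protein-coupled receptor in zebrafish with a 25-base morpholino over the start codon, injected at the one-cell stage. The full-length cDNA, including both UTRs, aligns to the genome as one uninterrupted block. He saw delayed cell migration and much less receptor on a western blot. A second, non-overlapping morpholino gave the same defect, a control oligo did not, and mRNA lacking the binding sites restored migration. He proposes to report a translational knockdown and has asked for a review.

His interpretation is sound. An intended translation blocker needs a splicing check when its target is arranged in certain ways in the pre-mRNA. One spanning an exon junction can cause intron retention, apparently with as few as a dozen or so consecutive paired bases, though the evidence is narrow. One inside an internal exon can cause skipping, even if it covers the start codon. In those cases, protein loss cannot identify the mechanism, and RT-PCR for both outcomes is needed.

Here the whole transcript aligns to the genome without a gap, so the gene has no introns. Because the alignment includes the UTRs, there is no overlooked noncoding first exon either. There is nothing to retain or skip, and no reason to run a splicing assay on this transcript.

He can write it up in the ordinary way.

1. He should state where each oligo binds relative to the start codon, and mention that the gene has a single exon.

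2. He should give the doses and stages, and confirm that the blot and migration measurements came from embryos treated alike.

3. He should normalise the receptor signal to a loading control, then divide by the corresponding value for control-injected siblings. One minus that ratio is the fraction of protein lost.

4. He should report migration for each group across independent clutches, with embryo numbers and any general toxicity or developmental delay.

5. He should show the second morpholino and the rescue beside the main result. Any oligo can affect unrelated transcripts, and these controls are what tie the defect to this receptor.

With those routine details included, he can conclude that blocking translation of the receptor delays migration.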